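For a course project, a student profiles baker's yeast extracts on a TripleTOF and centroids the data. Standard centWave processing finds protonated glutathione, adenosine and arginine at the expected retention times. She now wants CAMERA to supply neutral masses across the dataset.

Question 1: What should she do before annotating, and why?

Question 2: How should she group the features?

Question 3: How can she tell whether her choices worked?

Answer 1: She should repeat peak picking with `prefilter = c(0, 0)`. The default, `c(3, 100)`, can preserve protonated molecules while stripping away most adducts and fragments, and CAMERA requires two related ions.

Answer 2: She should group by retention time using `groupFWHM`. Demanding closely matched peak shapes can separate ions from the same molecule.

Answer 3: Her known metabolites should keep the companions visible in their raw spectra and receive correct masses. Since the evidence covers few instruments, she should check this with the prefilter both enabled and disabled.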